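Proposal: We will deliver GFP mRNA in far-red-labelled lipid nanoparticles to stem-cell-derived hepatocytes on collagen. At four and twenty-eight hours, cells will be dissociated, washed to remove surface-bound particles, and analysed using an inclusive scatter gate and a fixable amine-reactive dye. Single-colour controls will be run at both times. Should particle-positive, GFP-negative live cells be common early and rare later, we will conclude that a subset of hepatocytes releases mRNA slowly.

Review: Spectral spillover is the obvious objection, but the single-colour controls provide for it.

My concern is that two snapshots are being read as the history of the same cells. That works only if the early non-responders survive to be counted again. Where a viability test lets dying cells through, they appear first as laggards and then vanish, leaving the impression that they caught up. The proposal could then describe slow release in hepatocytes that were actually being lost.

There is a specific reason to check. Within hours of receiving lipid nanoparticles, HeLa cells can form a damaged population with reduced forward scatter, nearly full particle fluorescence and very little reporter. The fixable dye eFluor 450 can label only about half of it, while propidium iodide (PI) and Annexin V label essentially all, possibly because the probes enter damaged membranes differently. Whether hepatocytes and your dye behave this way is unknown.

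At both times, compare scatter with untreated cells, back-gate the particle-positive, GFP-negative events, and record absolute counts. Stain unfixed aliquots with 5 µg/mL PI and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes in the dark, then dilute and acquire unwashed. Use non-fluorescent parallel wells if colours conflict. If the early negatives are low in scatter and stain-positive, report damage. Slow release remains a candidate if they belong to the healthy population and cell loss cannot account for their disappearance.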